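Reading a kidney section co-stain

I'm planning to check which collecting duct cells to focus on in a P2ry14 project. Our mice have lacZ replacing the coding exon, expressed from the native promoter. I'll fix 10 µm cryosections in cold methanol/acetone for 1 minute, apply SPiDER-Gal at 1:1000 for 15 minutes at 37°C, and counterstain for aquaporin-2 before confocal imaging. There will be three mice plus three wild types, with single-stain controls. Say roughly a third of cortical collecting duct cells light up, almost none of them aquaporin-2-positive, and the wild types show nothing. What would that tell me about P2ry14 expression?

The fluorescence responds to active β-galactosidase, so the first question is whose enzyme you are seeing. Kidney has plenty of its own lysosomal β-galactosidase, and it could plausibly favour one cell type. But if that enzyme or autofluorescence produced your pattern, it would be there without any reporter, and identically processed and imaged wild types would show it too. Yours are blank, and the single stains cover bleed-through from aquaporin-2. Replacing P2ry14 would have to raise the endogenous enzyme dramatically in just those cells to fool you, which is far-fetched.

Could something hide signal in principal cells, or move it between neighbours? Fixation can cost enzyme activity, but one minute in cold solvent is mild, and positive cells in the same tubule show that both the enzyme and the substrate worked. Cleaved SPiDER-Gal attaches covalently to nearby proteins, so it largely stays put through the counterstain. Substantial spreading would blur the two populations together, whereas you have a clean separation. Weak expression in principal cells could still fall below detection.

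The other limit is that lacZ reports activity of the locus, and says little about receptor abundance or location. If the mice are homozygous, they also lack the receptor. That would have to switch which cell type uses the promoter to change your choice, and nothing here suggests it does.

I would read this as P2ry14 being expressed predominantly in intercalated cells of the cortical collecting duct, with little or none detectable in principal cells. Intercalated cells are the aquaporin-2-negative cells in those tubules and make up roughly a third of the epithelium, so the numbers suggest that most of them express it. Focus on them. A V-ATPase B1 co-stain would confirm their identity, and AE1 and pendrin would tell you whether type A, type B or both are involved.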